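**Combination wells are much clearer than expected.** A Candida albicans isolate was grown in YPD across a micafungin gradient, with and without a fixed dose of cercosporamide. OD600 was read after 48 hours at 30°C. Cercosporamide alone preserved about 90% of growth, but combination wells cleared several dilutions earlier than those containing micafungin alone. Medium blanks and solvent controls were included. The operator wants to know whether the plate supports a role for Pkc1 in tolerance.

**Likely explanation.** This is the expected appearance of sensitization. Cercosporamide can mislead when paired with terbinafine, where it may produce a false negative and reportedly protects hypersensitive mutants. That pairing calls for staurosporine. The drug on this plate is micafungin, an established compatible partner, so keep cercosporamide and analyze the readings normally.

**Procedure.**

1. Confirm that the blanks are clear, the solvent controls grew normally and any replicate wells agree.
2. Subtract the medium blank from every OD600 value.
3. Verify the inhibitor dose using the corrected values. Retaining about 90% of growth is appropriate, and such a small loss cannot by itself account for clear wells.
4. Divide the micafungin-only values by the control containing neither compound. Divide the combination values by the cercosporamide-only control. This removes the inhibitor's own effect on growth.
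5. Make sure that the gradient includes micafungin concentrations that alone reduce growth by less than half, since these leave room to see enhancement.
6. Locate the lowest concentration in each series with relative growth of 0.2 or less. This is its MIC80.
7. Divide the MIC80 without cercosporamide by the MIC80 with it to obtain the fold reduction.
8. Repeat from an independent culture to establish that the shift is reproducible.

**Interpretation.** A repeatable reduction of several dilutions supports a contribution of Pkc1 to micafungin tolerance in this isolate. The enhancement already demonstrates that the inhibitor is active, and there is no negative result requiring a rescue test.

**Reporting.** State both MIC80 values, the inhibitor dose, the medium and the incubation conditions. Cercosporamide is relatively selective, but firm attribution in a new isolate still takes genetic confirmation. Agreement with staurosporine would add support, although this plate can be interpreted without it.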